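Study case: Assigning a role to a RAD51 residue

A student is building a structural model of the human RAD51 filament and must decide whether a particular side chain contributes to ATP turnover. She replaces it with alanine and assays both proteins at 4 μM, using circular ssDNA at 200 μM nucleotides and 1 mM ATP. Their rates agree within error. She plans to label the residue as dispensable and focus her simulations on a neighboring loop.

Accepting the matching rates could remove a functionally important residue from her model before the simulations begin.

**Question 1. Why is the agreement insufficient?**

She used 200/4, or 50, nucleotides per protomer. RAD51 covers about three each, and wild-type hydrolysis slows once ssDNA rises well past that point. The alanine variant may lose proportionally less, so a protein with roughly 60% of normal peak turnover could appear unaffected. More replicates would only reproduce the misleading match. The slowdown has no established mechanism, and how often it masks defects is unknown, so she must check her own proteins.

**Question 2. What should she measure?**

Above all, she needs wild type near its highest rate, which she should expect around 3 × 4 = 12 μM nucleotides. Keeping 4 μM protein and 1 mM ATP, she should test both proteins at 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides. She should list absolute rates beside fold stimulation, watching for elevated activity with little or no DNA.

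If the optima coincide, she should fix DNA there and vary ATP from about 5 μM to 1 mM in triplicate. Fitting v = kcat[E][ATP]/(Km + [ATP]), with [E] = 4 μM, can expose Km changes that are invisible at saturation.

**Question 3. How should the outcomes shape her model?**

A smaller maximum at an unchanged ratio, unrescued by further DNA, supports a contribution to turnover and argues against poor DNA binding. A maximum displaced toward more DNA points to binding or filament assembly. She should then remeasure protein concentrations, test binding by another method and present both complete curves. Only matching curves and kinetic constants would justify treating the side chain as dispensable for hydrolysis under these conditions. Its role in strand exchange requires a separate experiment in every case.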